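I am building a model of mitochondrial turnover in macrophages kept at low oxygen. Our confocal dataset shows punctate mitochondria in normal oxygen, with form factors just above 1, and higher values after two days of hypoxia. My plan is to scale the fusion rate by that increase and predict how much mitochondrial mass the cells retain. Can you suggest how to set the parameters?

That scaling could send your model in the wrong direction. Perimeter²/(4π × area) measures departure from a circle. Breaking up a tubular network generally lowers it, but your puncta can gain form factor by constricting or budding as they split.

Let size determine which model you build. Collect both oxygen conditions on day two, from several donors, for transmission electron microscopy. Trace around 100–150 profiles in each condition and take the largest distance across each one. Examine donor averages and entire histograms, since an individual slice may miss an organelle's long axis.

A shift toward longer profiles, backed by uninterrupted tubules, supports modeling elongation. A shift toward smaller ones supports modeling fragmentation, even with the higher form factor. In that case, look for depolarization and mitochondria within autophagic vacuoles before adding mitophagy, and test predicted mass against citrate synthase activity.

Neither kind of still image supplies a rate constant, so count events in live recordings. Evidence for the budding explanation is limited and indirect, and those recordings would let you check it in your cells.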